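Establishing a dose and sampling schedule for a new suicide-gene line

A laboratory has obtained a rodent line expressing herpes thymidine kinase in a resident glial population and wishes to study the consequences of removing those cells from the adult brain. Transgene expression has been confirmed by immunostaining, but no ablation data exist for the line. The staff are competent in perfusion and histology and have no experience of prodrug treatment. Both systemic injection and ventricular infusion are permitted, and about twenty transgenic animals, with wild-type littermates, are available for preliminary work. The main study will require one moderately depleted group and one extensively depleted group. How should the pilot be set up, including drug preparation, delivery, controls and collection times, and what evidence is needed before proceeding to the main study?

I would use ventricular infusion and vary both concentration and collection time. Ganciclovir mainly kills dividing cells, so quiescent glia may resist it, whereas populations that divide to replace lost neighbours can collapse quickly. Rat NG2 glia near the ventricle rarely divide at rest, yet can be almost gone after two days at 10 mg/ml and 1 μl/h. That speed does not hold in every lab or line, so check yours with early collections.

1. Dissolve ganciclovir sodium in sterile water at 50 mg/ml of ganciclovir, dilute in saline and filter sterilise. The free base is much less soluble. The solution is alkaline and hazardous, so use cytotoxic precautions, match the vehicle pH and check for precipitation at 37°C.
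2. Use osmotic pumps lasting at least 14 days, at about 0.25 μl/h for mice or 0.5 μl/h for rats. Prime them as directed, and practise cannula placement with dye in cadavers.
3. Start with 1 and 10 mg/ml, collecting two transgenics per concentration at 3, 7 and 14 days. For NG2 glia, start with 1, 2 and 7 days instead, since even the lower dose may eventually remove nearly all of them. Stagger the surgeries so that early results can guide later doses and times.
4. Include three vehicle transgenics and three or four wild types given the higher concentration. Keep the remaining five transgenics to confirm the chosen conditions or test recovery.
5. Check weight and behaviour daily against agreed humane endpoints. Give EdU two hours before perfusion, and measure residual pump volume.
6. Count cells blind using two independent markers, at fixed distances from the ventricle and separately in each hemisphere. Also stain for cell death, neurons and other glia.

If you need more even depletion, or surgery would confound the study, try 25 to 50 mg/kg intraperitoneally each day. Brain exposure is lower, and peripheral transgene expression can cause serious gut or marrow toxicity.

Proceed when two conditions reproducibly give separate ranges, such as 30 to 50% and over 80% loss, in your target region throughout the intended testing period. You also need evidence of cell loss beyond marker downregulation, healthy animals and unaffected controls. Two animals per point only locate the range, so confirm the moderate condition especially carefully, including after withdrawal, when loss may continue or cells may repopulate.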